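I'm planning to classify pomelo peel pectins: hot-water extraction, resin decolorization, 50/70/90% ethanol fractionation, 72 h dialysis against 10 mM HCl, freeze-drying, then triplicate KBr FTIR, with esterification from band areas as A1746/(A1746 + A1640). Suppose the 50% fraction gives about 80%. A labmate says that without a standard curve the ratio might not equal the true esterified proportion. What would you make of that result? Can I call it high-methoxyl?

The band near 1746 cm⁻¹ responds to carbonyl stretching in both methyl esters and protonated carboxylic acids. Unesterified groups appear near 1600–1640 cm⁻¹ only as carboxylate, so the ratio tracks esterification only if they are ionised.

Here, dialysis against 10 mM HCl leaves the pectin near pH 2. With a pKa around 3.5, roughly 97% of the free groups will be protonated, and freeze-drying will not turn them into salts. Their absorbance therefore joins the supposed ester band. Much of the remaining 1640 cm⁻¹ signal may come from water in the pectin or KBr. Even completely unesterified polygalacturonic acid could give a ratio around 80% after this treatment.

The labmate's concern about unequal band responses is reasonable, but alone would be unlikely to move 80% below the 50% boundary. Protonation could, and a curve made with salt-form standards would not correct it.

This result cannot establish that the fraction is high-methoxyl, although hot-water pomelo pectin may well be. Redissolve a portion, adjust gently to about pH 6–6.5, avoiding local alkalinity that would hydrolyse esters, then dry thoroughly and repeat the FTIR alongside identically treated standards. Alternatively, determine esterification by titration before and after saponification.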